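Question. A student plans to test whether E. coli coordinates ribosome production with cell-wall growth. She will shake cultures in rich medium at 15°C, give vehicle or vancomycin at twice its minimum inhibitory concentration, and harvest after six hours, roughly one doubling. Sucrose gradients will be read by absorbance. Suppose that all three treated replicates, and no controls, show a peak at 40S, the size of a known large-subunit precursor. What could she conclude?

Model answer. Her only link between peak and precursor would be one physical property. Distinct objects can agree in any single property, and the observer then tends to credit the whole signal to the familiar one. In preparations of the gene therapy vector AAV8, particles with a normally buried protein segment exposed have the same density as normal ones, so one band conceals two forms.

Here a subunit still being built and a product of cell damage could sediment together. Counting everything as precursor would overstate the assembly defect and might suggest a regulatory pathway that does not exist. Replication cannot help, since damage can be reproducible.

She could conclude only that treatment produces a particle near 40S. Vancomycin can do this under these conditions without targeting ribosomes. Lysis is the proposed explanation, but is unconfirmed.

To go further, she should add [14C]-uridine with the drug, sample at about 1%, 15% and 100% of a doubling, and treat a peak that appears only late as possible damage. She should compare its unprocessed rRNA and assembly factors with matching vehicle fractions. Finally, she should wash out the drug and chase with a 1000-fold excess of unlabelled uridine, beside a vehicle chase. Allowing three hours, label in productive precursors should reach mature particles.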